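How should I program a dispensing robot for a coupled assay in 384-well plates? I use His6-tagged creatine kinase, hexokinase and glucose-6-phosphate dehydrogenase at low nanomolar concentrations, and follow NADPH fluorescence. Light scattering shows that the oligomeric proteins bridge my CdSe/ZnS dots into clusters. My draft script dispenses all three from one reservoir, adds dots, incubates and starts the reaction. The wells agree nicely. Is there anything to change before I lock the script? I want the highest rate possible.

Give each enzyme its own reservoir. A shared one saves deck space, but it presents all three proteins to the surface at once. Because attachment is rapid and strong, the dispensing sequence probably sets the layout of each cluster. Following the reaction sequence tends to give the most flux, a blend gives less, and the opposite sequence gives the least.

Program these four conditions in triplicate, with matching enzyme totals:

1. Dispense buffer and dots, followed by creatine kinase, hexokinase and finally the dehydrogenase. Mix gently and pause 10 minutes after each protein.
2. Use that same sequence, but deliver a third of the dots before each protein, pausing 10 minutes between deliveries. Renewing the surface can add more speed.
3. Run your existing script.
4. Leave out the dots.

Schedule an equal final incubation for all wells, then add substrates and cofactors. Disable shaking during the read, as it erodes the advantage. Not every lab sees an improvement, so let this plate decide which script you lock.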